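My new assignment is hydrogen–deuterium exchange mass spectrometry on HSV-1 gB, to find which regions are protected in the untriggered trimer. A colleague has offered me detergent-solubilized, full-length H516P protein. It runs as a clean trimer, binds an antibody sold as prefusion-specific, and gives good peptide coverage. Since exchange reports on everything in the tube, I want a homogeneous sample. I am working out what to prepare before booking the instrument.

I must replace H516P with proline-free S392C/A527C, which pins gB uniformly closed. Closed gB needs straight central helices just as postfusion gB does, so the proline would have me measuring the kinked, primed intermediate. The antibody may recognize both closed and primed trimers. I will extract the full-length disulfide variant in DDM/CHS at pH 8 and run wild type alongside, because the cross-link distorts the 392 loop. Wild type should be roughly four-fifths closed, but evidence is sparse, so I will have both batches classified by cryo-EM.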